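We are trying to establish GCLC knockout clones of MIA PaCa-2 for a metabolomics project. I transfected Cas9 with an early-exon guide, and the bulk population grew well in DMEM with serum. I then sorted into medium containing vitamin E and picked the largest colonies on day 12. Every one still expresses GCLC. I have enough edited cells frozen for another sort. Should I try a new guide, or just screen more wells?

Change the medium first. GCLC-null pancreatic cancer cells die largely by apoptosis, so vitamin E misses the main cause of death. Wild-type neighbors partly rescue them, which could explain your healthy pool.

1. Thaw and sort into medium containing **3 mM reduced glutathione and 100 µM β-mercaptoethanol**. Dissolve the glutathione freshly in water, allowing 0.92 mg per mL of medium, and dilute 55 mM β-mercaptoethanol 1:550.
2. Retain both throughout culture. Glutathione alone permits about four days of growth but almost no colonies, and its ethyl ester cannot be assumed to replenish the cells. Feeding every two to three days is a sensible, untested precaution.
3. Save small, late colonies, since knockouts grow poorly even with support.
4. Confirm them by sequencing and immunoblotting. Expect intracellular glutathione to remain depleted.

Other groups have had mixed outcomes, so test your clones. Withdraw the supplements and follow viability and BODIPY C11 oxidation for 96 hours, comparing no addition, the combination, 10 µM vitamin E and 20 µM Q-VD-OPh, alongside a ferroptosis-positive control. If lipid peroxides rise and vitamin E rescues, add ferroptosis protection.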